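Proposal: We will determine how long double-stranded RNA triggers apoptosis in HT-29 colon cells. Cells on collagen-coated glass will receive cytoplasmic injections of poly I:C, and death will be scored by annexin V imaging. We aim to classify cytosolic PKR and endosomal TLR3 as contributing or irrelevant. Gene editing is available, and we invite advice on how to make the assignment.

Review: The aim invites a separate verdict on each of two pathways that may be active in one cell. Where one factor acts only in the presence of another, separate trials will acquit it. Plant pathologists meet this with fungal proteins that suppress immunity, which seem to do nothing until the assay includes the trigger that provokes the immune response.

Here, TLR3 is the factor at risk. Stimulated from the medium, without PKR activation, it could look harmless and be classed as irrelevant, particularly since the needle seems to bypass it.

That classification fails in HeLa cells, where injected RNA kills fully and quickly only with endosomal acidification and the adaptor TRIF. Their signal turns deadly once PKR has blocked synthesis of cFLIP, a short-lived inhibitor of caspase 8. Whether HT-29 behaves similarly needs testing.

I recommend injecting parental, PKR-null, TRIF-null and double-null cells, with imaging from 3 to 24 hours. Also activate a gyrase B–PKR fusion in PKR-null cells using 10 nM coumermycin, with and without 5 µg/ml poly I:C in the medium. Any synergy should vanish without TRIF. Delete TLR3 itself before naming it as the receptor.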